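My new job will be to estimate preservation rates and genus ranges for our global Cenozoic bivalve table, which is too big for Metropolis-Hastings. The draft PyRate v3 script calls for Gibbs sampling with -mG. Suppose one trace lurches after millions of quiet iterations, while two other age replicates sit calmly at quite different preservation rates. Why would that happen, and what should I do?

I know these settings produce occasional jumps on some large bivalve datasets. The extra complexity may slow mixing, but that explanation is unproven. The calm replicates might be stuck too, or might simply be responding to their different ages.

I can act without settling the cause. Gibbs minus -mG gives almost the same rates and ranges as Metropolis-Hastings, so I'll delete the flag and disclose that lineage differences go unmodelled. If replicates still clash, I'll rerun the most distant pair, changing only seeds, and pool only when traces hold steady and same-age chains agree.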